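Whenever detection depends on something crossing a barrier, poor passage can pass for absence. A kidney stone ground briefly by hand may yield no growth in culture although it holds living microbes. They probably stay locked inside coarse fragments, which is why beating the stone to a slurry is preferred.

Or separate two cell populations with a fine porous membrane. Lipid may fail to pass between them, suggesting that they must touch, although fluid taken from the donors delivers it. Possibly the pores stop large carriers.

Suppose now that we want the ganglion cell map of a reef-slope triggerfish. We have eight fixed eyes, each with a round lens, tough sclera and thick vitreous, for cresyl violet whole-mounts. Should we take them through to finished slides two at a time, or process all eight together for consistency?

Our fragment, or membrane, is probably the gel left on the retina, although here the trouble is getting dye in. Covered cells would go uncounted, and identical handling could reproduce the same false gaps eight times.

Work in pairs, so that you can correct your dissection while eyes remain. Vitreous can hold fastest along the central horizontal meridian, over the densest cells. An unbroken streak may appear fragmented, and its peak two- to threefold too low, with perfectly ordinary counts at the margins. Clean that strip carefully, without scraping. Then compare its staining with the periphery. If it is faint, prepare the next pair, and report neither topography nor acuity until staining is even.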